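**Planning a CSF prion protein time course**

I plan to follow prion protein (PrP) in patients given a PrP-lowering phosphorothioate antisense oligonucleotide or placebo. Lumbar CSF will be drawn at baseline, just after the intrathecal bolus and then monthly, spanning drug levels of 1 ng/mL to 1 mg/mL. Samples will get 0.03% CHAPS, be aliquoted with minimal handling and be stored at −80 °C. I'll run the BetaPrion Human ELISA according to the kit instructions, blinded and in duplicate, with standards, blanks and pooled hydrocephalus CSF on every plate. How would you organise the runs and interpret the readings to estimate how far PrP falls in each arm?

A PrP molecule leaving the lumbar space first meets plastic, where it readily sticks. CHAPS and minimal handling limit that loss, provided detergent is added promptly and every sample has the same transfers and thaws.

Just after the bolus, it also meets roughly 140 µM oligonucleotide, thousands of times its own concentration. Phosphorothioates can bind PrP, so masking or aggregation deserves thought. However, binding mainly involves the flexible, basic N-terminus and need not block antibody recognition of the folded domain. The molecule is then diluted into assay buffer and held by high-affinity antibody while the drug washes away. By the monthly draws, it encounters orders of magnitude less drug. Appreciable signal loss is therefore unlikely. The post-bolus sample provides a check, because drug is maximal before reduced synthesis can lower PrP. Spiking baseline CSF across the drug range would confirm this cheaply.

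The readings should reflect real PrP lowering. Run each patient's series on one plate, balance arms across plates, dilute into the standard range and track drift with the pooled CSF. Express monthly values relative to individual baseline, keeping the post-bolus sample separate. Report each arm's geometric mean ratio, with treatment lowering calculated as one minus the treated-to-placebo ratio. Expect placebo to remain roughly level and treated values to fall over weeks.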